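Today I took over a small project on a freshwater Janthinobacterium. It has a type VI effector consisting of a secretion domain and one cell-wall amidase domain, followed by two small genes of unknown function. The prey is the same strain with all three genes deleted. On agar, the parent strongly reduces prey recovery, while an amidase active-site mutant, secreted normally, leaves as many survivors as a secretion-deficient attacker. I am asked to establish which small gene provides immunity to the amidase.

A cell-wall enzyme with two possible immunity genes makes me pause over the choice of prey. A producer's own species can remain resistant to a functional domain after its immunity is deleted. In an effector with two toxic ends, killing by one can then make the results look complete while the other pair goes unseen. Finding it takes a susceptible foreign prey and an attacker cleared of its other antibacterial effectors.

Here, though, there is one toxic domain, and the killing of kin depends on its active site. My prey is plainly susceptible to the very activity I am mapping, so a second species is unnecessary.

I will give the deletion strain an empty vector, each small gene separately, or both. Each version will face the parent and the secretion-deficient control, starting at four attackers per prey cell for four hours on agar. Then I will compare log-transformed survivor counts. If one gene restores recovery and the other does not, I will assign the protective one to the amidase.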